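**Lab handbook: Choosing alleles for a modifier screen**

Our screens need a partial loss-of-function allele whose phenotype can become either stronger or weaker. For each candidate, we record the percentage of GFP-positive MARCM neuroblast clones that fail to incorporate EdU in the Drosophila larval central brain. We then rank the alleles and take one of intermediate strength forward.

1. **Genotype clones before ranking alleles.** Heritable tub-GAL80 silencing labels heterozygous lineages, so a fully penetrant allele can appear intermediate. Blind to EdU, require loss of a GAL4-independent marker located distal to the FRT on the GAL80 arm.
2. **Measure each cross's background.** Dividing uninduced by induced clones per lobe, with empty lobes included, estimates the false share. An EdU-positive share near that value may mean there is nothing left to enhance.
3. **Choose using verified clones, and keep verifying during screening.** Otherwise, mutations that merely change silencing could score as modifiers.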